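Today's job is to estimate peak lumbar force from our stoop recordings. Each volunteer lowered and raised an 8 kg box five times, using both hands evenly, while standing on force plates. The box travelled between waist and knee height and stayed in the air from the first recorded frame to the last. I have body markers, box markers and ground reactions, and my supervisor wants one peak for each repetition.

Do I need measured hand forces? Estimates from mass can inflate and shift peaks when a surface shares the weight at pickup or placement. This box was airborne throughout, so no such sharing occurred. I'll apply F = −(m/2)(a − g) to each hand, using box mass m, box acceleration a and gravity vector g, then run the model and take each repetition's maximum wherever it falls. Labs don't all get equally good agreement from modelled loads, so I'll make my normal check that the peak vertical pelvis residual is within 5% of peak net external force.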